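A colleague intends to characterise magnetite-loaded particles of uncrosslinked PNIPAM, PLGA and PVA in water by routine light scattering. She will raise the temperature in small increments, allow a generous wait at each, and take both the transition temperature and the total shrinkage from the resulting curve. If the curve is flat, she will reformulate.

A flat curve would not justify reformulating. Slow passage through the transition leaves these particles larger and can conceal nearly all their shrinkage.

She should size them at 25 °C, heat in one move to 60 °C, size them again and cool to check reversibility. Around 13 °C/min works, and the rate attained belongs in her report. Any later work in saline, where hot free PNIPAM aggregates for hours, needs prompt readings, a water control, and the medium and timing stated.

I recommend adding the jump and keeping her increments solely for locating the transition.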